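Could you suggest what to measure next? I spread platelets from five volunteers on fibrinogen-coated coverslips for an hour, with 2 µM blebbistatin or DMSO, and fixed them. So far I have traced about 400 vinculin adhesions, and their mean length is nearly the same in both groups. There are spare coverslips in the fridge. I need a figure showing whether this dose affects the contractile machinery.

Measure packing, since mild myosin inhibition loosens adhesions and bundles while barely changing adhesion length. Image vinculin by STORM, cluster it with DBSCAN (initially 17 nm, 15 points), and calculate cluster area and localisations per cluster area. Expect larger, sparser clusters. By STED, measure myosin IIA cluster intensity and background-subtracted integrated phalloidin intensity across bundles divided by their width. Both should drop. Stain and image each volunteer's pair together, identically, and compare paired summaries. The evidence for these indirect readouts is limited, so confirm weaker pulling on microposts.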